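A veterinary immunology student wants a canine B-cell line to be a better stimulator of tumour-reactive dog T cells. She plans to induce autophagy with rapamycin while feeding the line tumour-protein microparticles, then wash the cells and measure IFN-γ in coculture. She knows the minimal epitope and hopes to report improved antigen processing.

**Which outcome should she prepare for?**

She should prepare for less IFN-γ. In human B-cell lines, rapamycin can weaken responses despite washout, even to peptide that bypasses processing. That evidence is narrow and may not hold in dogs, so she needs a pilot.

**Would normal viability, uptake and surface MHC-I let her blame a change on processing?**

No, because general suppression can escape all three checks. She needs minimal-peptide wells beside the microparticle wells, with vehicle and at every dose. Both antigens should give similar, subsaturating responses, because a peptide excess can mask the loss.

**What result would support her claim?**

For each antigen in each experiment, she divides IFN-γ with drug by IFN-γ with vehicle to obtain R. She then tests D = ln(R for microparticles) − ln(R for peptide) against zero. Assuming suppression scales both arms alike, a reliably positive D that uptake cannot explain supports better processing. If both ratios drop and D stays near zero, she should suspect general suppression.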